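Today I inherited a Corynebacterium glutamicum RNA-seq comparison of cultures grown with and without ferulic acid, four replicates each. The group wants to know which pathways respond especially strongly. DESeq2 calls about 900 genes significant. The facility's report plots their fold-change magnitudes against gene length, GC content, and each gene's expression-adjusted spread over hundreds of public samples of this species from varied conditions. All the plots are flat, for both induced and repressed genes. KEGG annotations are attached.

Before I sort anything, I should ask whether fold change is a fair ranking here. It misleads when genes that vary widely across conditions, those with high transcriptional plasticity, also show the largest changes in the experiment. Enrichment then favors habitual responders and overlooks constrained pathways. In that case I would estimate plasticity from a large compendium for the species and regress it out before ranking.

The facility's third plot settles this. Spread across varied conditions, adjusted for expression level, is plasticity, and our fold changes do not rise with it in either direction. The reference samples are numerous, diverse and from the right species, and 900 genes are plenty to reveal a trend. A regression would have nothing to remove, so I will do the ordinary analysis.

1. I will confirm that the replicates cluster sensibly and that positive log2 fold changes mean higher expression with ferulic acid.
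2. I will keep genes with adjusted P < 0.05 and match their identifiers to the KEGG sets, resolving any duplicates.
3. I will sort them by signed, unadjusted log2 fold change, largest first.
4. I will run preranked gene set enrichment, leaving out sets with very few represented members, and call pathways at adjusted P < 0.1.
5. I will repeat the enrichment with Wald statistics for all tested genes, to see whether any conclusion depends on noisy estimates or on my significance filter.
6. I will inspect the genes driving each hit, noting where a single operon accounts for it, and suggest RT-qPCR on fresh cultures for the findings we intend to pursue.

The write-up will give each pathway's direction, enrichment score and adjusted P value. I will include the flat plot, with a sentence explaining that fold changes were unrelated to general variability. If stress pathways come first, I can read that at face value as a strong response to ferulic acid.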